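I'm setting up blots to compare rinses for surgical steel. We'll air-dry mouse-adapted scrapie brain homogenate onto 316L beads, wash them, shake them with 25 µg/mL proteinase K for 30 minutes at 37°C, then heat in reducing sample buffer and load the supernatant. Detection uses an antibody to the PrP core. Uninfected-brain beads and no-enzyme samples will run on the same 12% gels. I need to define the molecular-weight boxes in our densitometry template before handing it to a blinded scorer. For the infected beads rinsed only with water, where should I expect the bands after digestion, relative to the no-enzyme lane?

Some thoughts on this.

In suspension, proteinase K removes the exposed N terminus of scrapie PrP, so the three glycoforms drop by roughly 6 to 8 kDa, giving bands near 27 to 30, 23 to 25 and 19 to 21 kDa. A core antibody sees both forms, and a 12% gel resolves them, so neither would hide that shift.

But this digestion happens on steel, which is more than a carrier. Its oxide surface binds protein tightly, and the PrP N terminus is flexible, positively charged and rich in metal-binding histidines. The very segment the enzyme must remove is therefore a plausible anchor. Air drying also packs the aggregates into a film of lipid and protein, which a water rinse will do little to loosen. With no detergent mentioned before the sample buffer, I can easily see PrP escaping cleavage and then being released intact on heating.

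Could the steel instead simply retain everything? Hot SDS should recover enough from water-rinsed beads to see, and poor recovery would mainly change intensity. Could normal PrP survive too? It might, but the digested uninfected beads will reveal that. They cannot tell me whether the scrapie form gets trimmed, though, so a clean negative lane would not justify boxes placed only at the textbook positions.

I therefore lean toward much of the surviving signal running at about the same position as the no-enzyme lane, roughly 25 to 37 kDa, with a variable share of shifted core beneath it. This is an inference from surface chemistry, and I am only moderately confident, since accessible material should still shift normally. I would give the scorer one box spanning about 17 to 38 kDa in every lane. Before locking it, I would run one pilot with the same homogenate digested in suspension beside the bead samples. If that shifts and the uninfected beads clear, unshifted bands from infected beads should count as residual disease-associated PrP.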